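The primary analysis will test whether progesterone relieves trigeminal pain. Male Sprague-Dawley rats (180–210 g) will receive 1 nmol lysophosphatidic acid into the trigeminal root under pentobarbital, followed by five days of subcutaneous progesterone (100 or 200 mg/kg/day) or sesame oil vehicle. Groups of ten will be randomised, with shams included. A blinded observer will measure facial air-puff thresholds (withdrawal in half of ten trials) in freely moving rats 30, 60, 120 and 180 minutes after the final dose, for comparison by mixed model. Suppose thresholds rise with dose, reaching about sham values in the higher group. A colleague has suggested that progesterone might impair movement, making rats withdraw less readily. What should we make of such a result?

I'm really measuring whether a rat moves away from a puff of air. That test was built around alert animals with normal motor function, and it only reports pain if the rat remains able and inclined to respond. So I need to ask whether these rats still meet that condition.

Progesterone is converted to allopregnanolone, a potent enhancer of GABA-A receptors that causes sedation, unsteadiness and, at sufficient exposure, anaesthesia. Males make this conversion too. Doses of 100 and 200 mg/kg are very large, far above the roughly 4 to 16 mg/kg commonly used for neuroprotection. Subcutaneous oil slows absorption, and five days of treatment might bring some tolerance, but I can't count on either to remove the effect. Every measurement falls within three hours of the final dose, when sedative metabolites are likely to be high.

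How much impairment would it take? The rat needn't be immobile. Dropping from six withdrawals in ten to four at a given pressure is enough to raise its threshold. Sedation would also increase with dose, just as pain relief would, and randomisation and blinding can't separate them. I'm tempted to take comfort from thresholds landing at sham values, but a drowsy, hypersensitive rat could land there too. If shams sit near the apparatus's pressure limit, any overshoot would be hidden.

I would take the colleague's objection seriously, because sedation probably contributes and could explain much of the rise. The result shows that progesterone reduces withdrawal, but it doesn't establish pain relief, although real relief may coexist. I'd run rotarod and open-field tests at the same doses and times, and give progesterone to shams using a stimulus that can reveal reduced responsiveness. I'd also test lower doses and repeat thresholds after washout, once activity is normal. Thresholds that stay improved in demonstrably alert, coordinated rats would support the analgesic claim.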